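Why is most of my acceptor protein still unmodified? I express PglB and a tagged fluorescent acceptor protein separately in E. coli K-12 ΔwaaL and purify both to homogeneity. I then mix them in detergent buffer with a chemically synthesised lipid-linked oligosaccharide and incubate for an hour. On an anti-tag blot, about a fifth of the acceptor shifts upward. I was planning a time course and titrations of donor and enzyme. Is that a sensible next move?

Your transfer takes place between purified components, with a synthetic donor, so go ahead with the titrations.

Poor conversion and a waaL-only K-12 strain would raise another question if the cells were building the glycan. Such strains retain native O-antigen genes that can hinder glycosylation in some systems, and deleting wbbH through wbbL is then worth trying before tuning expression. Your cells only supply two proteins. Their leftover enzymes never meet your donor, so rebuilding the strain would gain you nothing.

Run the time course first, then vary donor and PglB separately at a fixed acceptor concentration. Check that the buffer supplies manganese or magnesium ions, which PglB needs. Score each lane on an unsaturated blot as G/(G+U), with G the background-corrected shifted signal and U the corresponding unshifted signal. Include a reaction without enzyme, and confirm the product with a glycan-specific reagent.

If product is still accumulating at an hour, incubate longer. If it has levelled off, add fresh donor to one aliquot and fresh enzyme to another to see which restarts the reaction.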